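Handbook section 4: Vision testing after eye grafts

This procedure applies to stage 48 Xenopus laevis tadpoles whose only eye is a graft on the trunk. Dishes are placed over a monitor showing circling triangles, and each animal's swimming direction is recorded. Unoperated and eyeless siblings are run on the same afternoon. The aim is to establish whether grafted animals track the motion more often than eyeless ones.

Direction data come only from moving animals, and well-fed tadpoles often rest, so a working graft can look useless.

1. Transfer all three groups to clean medium 24 hours beforehand, since suspended food prolongs the meal.
2. Give nothing until scoring ends, to encourage swimming. Feeding before and during sessions belongs to avoidance training.
3. Feed immediately afterward, to keep the fast short.
4. On first use, rehearse with spare animals and check their activity and health, because this interval rests on experience alone.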